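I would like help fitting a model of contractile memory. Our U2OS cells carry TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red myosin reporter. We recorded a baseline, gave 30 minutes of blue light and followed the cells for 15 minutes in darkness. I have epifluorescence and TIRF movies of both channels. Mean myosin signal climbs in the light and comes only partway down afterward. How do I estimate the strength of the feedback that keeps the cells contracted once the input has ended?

The plain TOM20-LOV2 anchor makes me doubt that your input ended. It is prone to aggregation and can recapture GEF-H1 poorly despite normal release and fast LOV2 reversion. Myosin may simply be responding to GEF-H1 that is still free, which your model would misread as feedback. Settle that before fitting.

1. Open the epifluorescence cargo movies. In each cell, track the minimum intensity in a region clear of the nucleus and dense mitochondria, and correct for bleaching. TIRF intensities may vary too much between sessions to pool.

2. Compute R = (F_lit − F_end)/(F_lit − F_base), where F_base precedes illumination, F_lit is full release and F_end follows darkness. One means full recovery and zero means none. In any decay fit, let both rate and plateau vary.

3. Confirm that mCherry returns to mitochondria, and look for aggregates. Keep cells separate, since your mean could be blending successes with failures.

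4. If recapture is poor, repeat with moxBFP, flanked by coiled-coil linkers, inserted between TOM20 and LOV2. Record at least double the cells the fit needs, because roughly half may still fail. Image BFP only at the end, as its excitation releases cargo.

5. Pilot a gentle schedule of about 3 µW near 427 nm for 30 minutes, three downward steps over 10 minutes, and 33 minutes of darkness. Calibrate power against release. This guidance comes from one cargo in one cell line, and there is no established residual level that you could subtract from your existing data.

6. Assess myosin reversal only in cells that recapture, and state how many you excluded. Use each cell's measured cargo trace as the model input.

If myosin stays high after cytosolic GEF-H1 is back at baseline, you have persistence worth modeling. If it stays high only where cargo remains free, these data do not establish memory.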